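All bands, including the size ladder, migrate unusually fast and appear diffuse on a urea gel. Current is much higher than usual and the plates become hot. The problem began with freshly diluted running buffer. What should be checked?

Check the buffer dilution first. Running buffer that is too concentrated, or made from the wrong stock, would explain the high current, and the resulting heat speeds migration and blurs every band.

1. Confirm the stock strength and arithmetic. For 1X TBE, use 100 mL of 10X or 200 mL of 5X per liter. Treating 10X as 5X doubles the concentration.
2. Check the stock identity and water. TAE, transfer buffer or saline picked up by mistake can raise the current. Tank buffer should match the gel, so 1X is too strong for a gel cast in 0.5X.
3. If the buffer is correct, check that the power supply mode and settings have not changed, and that the upper chamber is not leaking.

The quickest test is to compare conductivity with a known good batch. Without a meter, compare starting currents at the same voltage on matching gels. If a careful new dilution still reads high, replace the stock.

Rerun on a fresh gel with new buffer in both chambers, flushing the wells just before loading. About 180 V suits a minigel. For larger gels, use constant power and keep the plates around 45 to 50 °C. Let the overheated plates cool before rinsing so they do not crack, and record the normal starting current for future comparison.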